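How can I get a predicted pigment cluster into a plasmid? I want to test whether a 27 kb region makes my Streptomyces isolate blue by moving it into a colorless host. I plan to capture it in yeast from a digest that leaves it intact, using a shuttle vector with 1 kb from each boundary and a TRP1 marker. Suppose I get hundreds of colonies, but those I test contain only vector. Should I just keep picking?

Rebuild instead. Long arms alone suffice for some Streptomyces clusters, but for others they give heaps of empty vector and few or no real captures. TRP1 selection cannot tell the two apart.

Keep your arms, in genomic order and orientation, and insert an entire counter-selectable cassette between them: ADH1 promoter, a short linker with a unique PmeI site, then URA3. Make sure the backbone has no other URA3. Don't switch to 50 bp hooks inside the cassette, which give no clones for some of these difficult clusters. Your arms won't fit there either, since the limit is about 130 bp.

Cut with PmeI. The arms still recombine despite being set back from the ends. Reclosed vector expresses URA3 and kills the cell on 5-FOA, while a captured cluster displaces the cassette.

Transform VL6-48N spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of digest, and plate without tryptophan on 1 mg/ml 5-FOA. A few wrong clones can still grow, so run PCR on both ends and the middle. Move a triple-positive clone into your colorless host and look for blue.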